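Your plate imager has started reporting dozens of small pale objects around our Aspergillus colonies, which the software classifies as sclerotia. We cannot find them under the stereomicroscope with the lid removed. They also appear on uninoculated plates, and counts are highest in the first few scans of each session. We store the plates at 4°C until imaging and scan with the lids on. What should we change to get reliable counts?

These are almost certainly condensation droplets on the lids, so let the plates reach the imager's temperature before scanning. Cold plates fog, and the droplets scatter light and look like small, pale, round objects. That explains why they appear on blanks, vanish with the lid off, and decline as the plates warm during a session.

Take the plates out 45 to 60 minutes beforehand and spread them in a single layer, agar side up, because stacks warm slowly. Fog on the outside should clear by itself, but drops inside may persist. For those, swap in a dry, sterile, room-temperature lid in a biosafety cabinet. Avoid scanning sporulating Aspergillus uncovered, since conidia will contaminate both the instrument and the room. Better still, image on the scoring day before refrigerating, once the plates have settled to room temperature.

To confirm it, scan an uninoculated plate straight from the fridge, again after an hour, and once more with a dry lid. The count should fall to about zero. If objects remain, rotate the plate and rescan. Any that stay at the same image position are dust or reflections in the imager, so clean the glass and redo the background calibration. Any that move with the plate are on the plastic or in the agar, and turning just the lid will tell you whether it is responsible. If fog returns during scanning, the imager is probably warming the agar above the lid temperature, so shorten the time plates sit inside or turn on lid heating if you have it.

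Only then adjust the software, because raising the size threshold to exclude droplets could also remove young sclerotia. Restrict detection to the colony area, check 10 to 20 plates against stereomicroscope counts, including some with real sclerotia, and start each session with a blank handled like the samples.

Rescan or manually recount the affected plates. Subtracting a blank won't rescue the earlier numbers, because fogging varies between plates and over time.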